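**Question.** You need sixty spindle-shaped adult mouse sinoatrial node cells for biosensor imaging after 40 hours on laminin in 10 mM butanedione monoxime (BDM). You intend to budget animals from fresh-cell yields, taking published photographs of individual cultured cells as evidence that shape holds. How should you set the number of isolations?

**Model answer.** The budget links an initial census to a later selection. When coverage changes, the apparent trend partly reflects what was sampled. Survey ships can likewise miss ocean warming, possibly because their routes drift into colder water. Photographers drift toward handsome cells, so this budget risks overestimating yield and booking too few mice.

Across whole fields, cells in BDM can shorten and round up like unsupplemented cells, despite a few fresh-looking survivors. Use 20 µM (S)-nitro-blebbistatin, which retains length and spindle fraction. Reports conflict, so first divide about three isolations among both drugs and no drug. In random fields at 0 and 40 hours, record length, cells per field and spindle percentage among all cells. Calculate isolations from the 40-hour yield and its variability.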